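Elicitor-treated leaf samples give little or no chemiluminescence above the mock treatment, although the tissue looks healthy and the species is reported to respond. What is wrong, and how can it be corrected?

The likeliest cause is an inactive or underdosed elicitor, followed by a weak detection mix or poorly rested tissue. One plate can separate these. Add about 10 to 100 µM fresh hydrogen peroxide to assay mix without tissue, with and without your elicitor. Alongside, test your elicitor and 100 nM to 1 µM flg22 on both your leaves and a reliable responder, such as Arabidopsis Col-0 or Nicotiana benthamiana.

If flg22 works on your leaves but your elicitor does not, make fresh stock and try a tenfold higher dose. Store peptides as frozen aliquots and dilute them just before use in low-binding tubes. If the elicitor dims the peroxide signal, it is interfering with detection and needs diluting or desalting. Crude caterpillar oral secretions can do this even when dilute, so for those, try dialysis (3.5 kDa cut-off) and retest the retained fraction at about 1:100 over five hours, bearing in mind that small elicitors may be lost.

If peroxide alone gives little light, remake the mix with about 100 µM luminol and 10 to 20 µg/ml horseradish peroxidase, avoiding azide, which inhibits the enzyme. Use white plates, no emission filter and a one-second integration. Replacing luminol with L-012 helps considerably with weak bursts.

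If only the reference plant responds, or the mock is high, look at the tissue. Cut 4 mm discs from young, fully expanded leaves with a sharp punch, float them overnight so the wound response fades, and replace the water gently. For waxy leaves, thin strips give the elicitor more cut edge to enter. Try the published cultivar too, since some lack the relevant receptor.

If peroxide works but no tissue responds, check your timing. Bursts can begin within two minutes, so read immediately and continue for an hour, with at least eight discs per treatment.

Should the controls work and your treatment stay flat, test MAPK phosphorylation at 15 minutes or defence gene expression at about an hour to see whether the elicitor is perceived at all.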